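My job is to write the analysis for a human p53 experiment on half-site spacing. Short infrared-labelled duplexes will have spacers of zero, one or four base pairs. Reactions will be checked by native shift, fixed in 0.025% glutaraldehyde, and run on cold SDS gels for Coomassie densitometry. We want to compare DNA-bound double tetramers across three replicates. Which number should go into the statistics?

I notice that we're measuring a proxy, apparently because the real target isn't expected to last through processing. Things that are plentiful or firmly held often last well enough. Histologists can see strong fluorescent reporters even after paraffin embedding, probably because a surviving fraction suffices.

My proxy is Coomassie, and my neglected reporter is the dye. Since p53 makes ladders without DNA, I'd be counting empty assemblies as bound and could miss the effect of spacing.

Glutaraldehyde's poor reaction with duplex DNA is misleading here: lightly fixed p53 brings the duplex along through cold SDS-PAGE, by means unknown. I'll ask for unheated samples, a 4°C run and a dye scan before staining, with a binding-defective mutant as the negative control. For each lane I'll divide double-tetramer dye by single-tetramer dye, found near 260 kDa. I expect roughly 0.6 without a spacer, 0.4 with one base pair and 0.25 or less with four. Those ratios, which aren't affinities, will go into the statistics.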